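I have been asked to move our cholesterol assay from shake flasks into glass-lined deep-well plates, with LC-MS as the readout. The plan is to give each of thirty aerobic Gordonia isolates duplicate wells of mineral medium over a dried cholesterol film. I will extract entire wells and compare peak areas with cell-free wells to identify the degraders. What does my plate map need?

A peak shrinks when an isolate transforms cholesterol under that well's conditions, so an unchanged peak speaks only for those conditions. Certain aerobic actinobacteria need a carrier, and the right one varies with strain and steroid. Why is an open question, but I should expect the same in plates.

I'll therefore map three treatments per isolate: film alone, methyl-β-cyclodextrin and tyloxapol, each with matching controls. Isolates inactive throughout get another plate, repeating all three with an extra organic substrate. Only those still inactive will go down as undetected under the conditions tested.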